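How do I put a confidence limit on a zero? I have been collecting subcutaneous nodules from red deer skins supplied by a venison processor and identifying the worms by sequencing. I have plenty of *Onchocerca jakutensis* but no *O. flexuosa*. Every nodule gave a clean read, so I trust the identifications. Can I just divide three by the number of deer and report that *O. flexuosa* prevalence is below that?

I would leave the limit out. Dividing three by your sample size assumes that you would detect every infected deer. The more general approximation for the upper 95% limit is 3/(n × s), with n deer and a probability s of detecting an infected one. Your s is unknown and could be almost zero. When the skin is pulled off, *O. jakutensis* goes with it, but *O. flexuosa* tends to stay in the fascia over the back muscles. Your processor kept that tissue, and clean reads cannot make up for nodules you never received.

Write something like this: "Only hides were available, so *O. flexuosa* was not adequately sampled and could be common." Your observed proportion for *O. jakutensis* is still reportable, but avoid calling it dominant.

For a real answer, ask to see untrimmed carcasses alongside their own skins, without picking out visibly affected animals. Check each skin as before, then the carcass fascia between shoulder blades and sacrum and over the thighs. Log where each nodule sat, and identify both sets by morphology plus nd5 or cox1.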